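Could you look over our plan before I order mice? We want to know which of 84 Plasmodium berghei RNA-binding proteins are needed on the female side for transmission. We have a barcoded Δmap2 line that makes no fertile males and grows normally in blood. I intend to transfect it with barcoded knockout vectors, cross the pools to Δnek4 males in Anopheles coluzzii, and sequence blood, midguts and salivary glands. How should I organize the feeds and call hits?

Build the pools in barcoded Δhap2, and take one pilot cross through to salivary glands before scaling up. Normal blood growth does not show that Δmap2 is harmless after fertilization.

Each mutant has one background and one target barcode, so background reads / (background + all target reads) should stay at 50%. Calculate this for every replicate in blood from day 5 after transfection, once selection is complete, in midguts about 12 days after feeding, and in glands at day 21.

With Δmap2, expect a tight 50% in blood but lower, erratic values at both mosquito stages, which makes target losses hard to interpret. Evidence for this is limited, so apply the same test to Δhap2. Change lines if the share falls or scatters well beyond the blood replicates.

Once the pilot passes, run three pools of 28, each with four replicates of about 50 mosquitoes. Using target reads only, compare each mutant's mosquito frequencies with its frequency in the blood fed. Distrust mutants starting below about 1%, check that known transmission mutants drop, and confirm hits with clones.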